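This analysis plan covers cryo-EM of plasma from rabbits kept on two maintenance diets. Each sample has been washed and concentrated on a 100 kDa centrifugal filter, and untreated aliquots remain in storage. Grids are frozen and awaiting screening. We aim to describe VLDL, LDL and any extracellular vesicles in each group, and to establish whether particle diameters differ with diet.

We will size LDL separately, using untreated aliquots for NMR or a pilot density isolation. Washed retentate keeps enough protein to obscure LDL, so its images would skew sizes upward.

Grids will pass if thin vitreous ice shows discernible VLDL, regardless of graininess or scarce vesicles. Candidates of 18–25 nm will be recorded as putative. A 35 nm size exclusion column will be reserved for VLDL and vesicles, because it removes LDL along with the background.

The masking evidence is qualitative, so we will check it here by imaging equal amounts of purified LDL in buffer and rabbit retentate.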